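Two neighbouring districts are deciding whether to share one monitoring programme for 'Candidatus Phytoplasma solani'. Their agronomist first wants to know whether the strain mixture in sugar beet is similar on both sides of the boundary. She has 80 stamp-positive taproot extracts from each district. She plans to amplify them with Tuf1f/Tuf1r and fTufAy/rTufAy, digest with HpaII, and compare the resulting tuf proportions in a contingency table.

Consider how a root enters that table. If a district's sample contains N(i) infections of type i, each amplifying with probability p(i), then approximately:

Observed share of i = N(i)p(i) / Σ N(j)p(j).

This matches the true share only when the probabilities are equal. The planned PCR can lose nearly half of infected beet taproots for unknown reasons, so equality cannot be assumed. Even random losses would weaken her comparison.

If a fraction u remains untyped, a type identified in a fraction f of all roots has an actual share between f and f + u. She therefore needs to shrink u. She should retest the original extracts of all faint and negative samples with fusAF1/tufBR1, then semi-nested fusAF2/tufBR1. This can leave only a few percent unresolved, but she should check recovery in each district.

Labels matter too. With HpaII alone, apparent tuf-b = tuf-b + tuf-d, so very different districts could look identical. Separate HpaII (37°C) and TaiI (65°C) digests, read against primer-matched references, split that sum. She can then compare districts, reporting unresolved roots alongside the three types.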